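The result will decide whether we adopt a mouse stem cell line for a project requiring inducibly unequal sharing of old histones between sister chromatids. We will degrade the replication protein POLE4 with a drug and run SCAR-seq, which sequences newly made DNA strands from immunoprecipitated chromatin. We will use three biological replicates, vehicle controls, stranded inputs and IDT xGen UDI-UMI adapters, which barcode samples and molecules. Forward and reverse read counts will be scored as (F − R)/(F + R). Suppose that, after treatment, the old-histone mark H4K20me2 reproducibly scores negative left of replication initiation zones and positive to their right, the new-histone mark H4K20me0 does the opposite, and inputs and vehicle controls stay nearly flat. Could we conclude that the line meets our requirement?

The score records which newly made strand carries more of a given histone mark. Forks travel in opposite directions on either side of an initiation zone, so a real difference between sisters should change sign there, as this one does. A general preference for forward or reverse reads would only shift the baseline. Unequal labelling or recovery of leading and lagging DNA could change sign, but it would appear in the inputs and push both marks the same way. Flat inputs and opposing marks exclude that.

Assigning the signs to particular sisters takes more care. To the right of an origin, the new leading strand is the forward strand. If reads are reported in the orientation of the new strand, positive H4K20me2 scores there put old histones on the leading sister. POLE4 helps deliver old histones to the leading strand, so its loss should favour the lagging sister instead. The apparent direction is thus unexpected. Adapter layout and the choice of read used to define strand determine whether forward means the original strand or its complement, so an inverted convention is possible. However, exchanging F and R merely multiplies every score by minus one. It cannot create asymmetry from zero, make two marks oppose each other or separate drug from vehicle. The requirement is unequal sharing, which holds whichever sister is favoured.

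The marks might conceivably reflect uneven methylation instead of histone age. Yet new H4 arrives unmethylated at lysine 20 and gains dimethylation mostly after S phase, so on newly replicated DNA these marks distinguish new from old well. Nor is there a sign of meaningful leakiness from the degradation tag, since vehicle controls are nearly flat, and agreement across three biological replicates makes chance implausible.

Yes, the line would meet the stated requirement, with high confidence. The result would show drug-induced unequal sharing of old histones between sister chromatids, and adoption does not depend on settling which sister receives more.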